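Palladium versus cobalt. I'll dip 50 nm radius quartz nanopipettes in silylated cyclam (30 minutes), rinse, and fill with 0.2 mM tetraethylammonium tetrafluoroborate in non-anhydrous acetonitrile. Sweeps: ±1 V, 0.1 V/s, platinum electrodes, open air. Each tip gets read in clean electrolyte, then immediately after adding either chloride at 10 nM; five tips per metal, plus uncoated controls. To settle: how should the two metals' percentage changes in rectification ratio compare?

Each metal begins as a chloride in acetonitrile, where it may be solvated or remain partly chloride-bound. Some can adsorb on the vessel, but the coated sensing region is so small that even a 10 nM solution holds far more metal than is needed to alter it. Metal reaching the tip meets cyclam, which binds both palladium(II) and cobalt(II) strongly. Either makes the wall more positive, and the rectification ratio responds to that charge and its distribution without identifying the element.

The bound forms could differ. Palladium favours a square-planar dication, while cobalt can retain axial chloride or react with oxygen towards cobalt(III). Their binding rates also differ, which matters for an immediate reading. These effects could change the relative sizes of the signals, but making cobalt silent would require it to remain largely unbound or fully charge-compensated. That is unlikely for a labile ion meeting a strong chelator with so little chloride present. Oxidised cobalt would also remain in the ring.

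The final percentage includes anything else that changes between readings, notably water uptake. However, a full sweep cycle takes about 40 seconds, so the readings are only minutes apart, and the solvent already contains water. Drift would have to rival the binding response within that interval, which is unlikely once the baseline is stable. It would also affect both metals alike. Uncoated tips help reveal general drift, and a solvent-only addition to a coated tip would check it directly. The added salt itself is negligible against a 20,000-fold excess of electrolyte.

Both metals should therefore shift the rectification ratio in the same direction, by broadly comparable percentages, with much smaller changes at uncoated tips. Any modest difference in size has to be measured, and the sensor should not be expected to distinguish palladium from cobalt at this single concentration.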